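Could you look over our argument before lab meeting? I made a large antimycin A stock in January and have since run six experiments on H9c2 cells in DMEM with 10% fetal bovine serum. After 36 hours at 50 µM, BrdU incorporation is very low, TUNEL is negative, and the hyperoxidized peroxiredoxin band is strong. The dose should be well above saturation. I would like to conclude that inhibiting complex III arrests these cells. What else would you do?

The January stock is what catches my eye, because it means all six experiments tested one lot. Antimycin preparations are fermentation mixtures, and exceeding saturation gives any additional activity more opportunity to show. A different lot could produce your strong band and leave the cultures nearly as dense as controls.

Here is my plan.

1. Keep the January aliquots and buy two different lot numbers, at least one from another company.
2. Run all three against vehicle in each repeat, from low doses up to 50 µM. Measure oxygen consumption early and at 36 hours.
3. Score BrdU, Annexin V/7-AAD and nuclear counts for each lot separately. Use your present serum, then confirm with another batch.
4. Probe ATF4, CHOP and HO-1 on one membrane. Disproportionate induction by January's material would raise suspicion, though it is not a validated test.

Make your claim if arrest accompanies respiratory blockade with every lot, preferably also with myxothiazol. Should any lot keep respiration blocked while cells multiply, report that inhibition alone does not cause arrest under your conditions.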